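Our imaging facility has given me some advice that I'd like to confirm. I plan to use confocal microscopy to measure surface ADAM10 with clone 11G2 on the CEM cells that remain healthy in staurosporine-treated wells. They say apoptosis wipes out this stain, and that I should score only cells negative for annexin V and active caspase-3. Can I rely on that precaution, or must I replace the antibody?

You can rely on it, and you can keep your antibody. Healthy cells negative for both markers remain suitable for ordinary 11G2 staining, under a microscope as in a cytometer. By about three hours in staurosporine, almost every apoptotic CEM cell is 11G2-negative, while its non-apoptotic neighbors still stain. Excluding the apoptotic cells stops them from dragging down your average and suggesting a protein loss you have not shown. A viability dye alone would fail here, since early apoptotic cells keep it out.

The precaution gives you a sound measurement of the healthy population, which is all you are asking for. A claim about ADAM10 on the excluded cells would require a method independent of the 11G2 epitope.

Label intact, unfixed cells with 11G2, annexin V and a cell-permeant active caspase-3 probe, using calcium-containing buffer. Outline the cells in transmitted light so that ADAM10 brightness does not influence selection. Reject every cell positive for either apoptosis marker, then measure background-subtracted 11G2 fluorescence around the rim of each remaining cell.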